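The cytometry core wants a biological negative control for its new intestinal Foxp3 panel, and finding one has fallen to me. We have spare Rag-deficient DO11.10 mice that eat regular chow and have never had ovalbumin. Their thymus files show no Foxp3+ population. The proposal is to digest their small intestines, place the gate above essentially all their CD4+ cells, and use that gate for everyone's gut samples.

I cannot call this tissue negative until I have tested it. These mice can have a larger Foxp3+ fraction among gut CD4+ cells than wild type, even with none in thymus and hardly any in spleen. A gate drawn above those cells would exclude real Tregs from everyone's data. Not every lab sees this, so our animals must decide it.

I'll set a provisional gate with a fluorescence-minus-one control and wild-type cells. Then I'll run untreated epithelium, lamina propria, spleen and thymus separately, keeping cell numbers as well as frequencies.

If positives appear, I'll check the transgenic receptor with KJ1-26, confirm that the thymus is empty of them, and examine mice reared on purified casein diet from before weaning. A decline would fit conversion by cross-reactive food or microbial antigen. That diet leaves some Tregs, though, so it won't guarantee a blank either.

Helios, Neuropilin-1 or Treg-specific demethylation wouldn't prove thymic origin, because this gut population can show all three. I'll approve a negative control only for the tissue and diet actually tested.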